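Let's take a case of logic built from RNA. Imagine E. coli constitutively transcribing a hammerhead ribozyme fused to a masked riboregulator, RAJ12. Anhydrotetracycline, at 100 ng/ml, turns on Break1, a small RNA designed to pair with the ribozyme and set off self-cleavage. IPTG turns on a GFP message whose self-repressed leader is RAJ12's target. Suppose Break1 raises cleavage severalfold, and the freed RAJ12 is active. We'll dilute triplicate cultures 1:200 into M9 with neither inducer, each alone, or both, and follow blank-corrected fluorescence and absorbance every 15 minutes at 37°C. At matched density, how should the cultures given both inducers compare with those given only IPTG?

The reporter's leader folds over its own ribosome-binding site, so IPTG alone gives us a message that is poorly translated. RAJ12 can open that fold, but it stays masked until the ribozyme cuts it free. By inducing Break1, anhydrotetracycline increases cleavage and thus the supply of active RAJ12.

We might ask whether Break1 could open the leader itself, bypassing the ribozyme. To do so, it would need enough complementarity, in the right place, to invade a stable hairpin. Break1 was designed against the ribozyme, and nothing here suggests such a match, while we already have both increased cleavage and an active product to account for activation.

At matched density, we therefore expect clearly higher fluorescence with both inducers than with IPTG alone. The gain could be up to roughly severalfold, though it need not match the rise in cleavage, since basal cleavage and leaky translation give the IPTG-only cultures some signal. Cultures without IPTG have little message to translate and should stay near background, so the circuit behaves as an AND gate.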